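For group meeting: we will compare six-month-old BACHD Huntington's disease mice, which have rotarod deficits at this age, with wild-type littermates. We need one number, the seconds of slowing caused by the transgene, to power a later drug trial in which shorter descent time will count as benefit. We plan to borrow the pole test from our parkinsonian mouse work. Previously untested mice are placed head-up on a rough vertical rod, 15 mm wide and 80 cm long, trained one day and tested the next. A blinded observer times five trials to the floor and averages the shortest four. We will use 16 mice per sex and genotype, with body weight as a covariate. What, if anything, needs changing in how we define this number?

The design handles several familiar problems. Littermates control for background, blinding limits timing bias, and previously untested mice bring no unequal practice. Thirty-two animals per genotype would estimate the difference to within about half a standard deviation, which is usable for planning.

The harder question is whether a worse mouse necessarily takes longer to reach the floor. That is reasonable in parkinsonian mice, where slow movement is the defining deficit. A rotarod deficit, however, shows difficulty staying on an apparatus, and BACHD mice also tend to be heavy. On an 80 cm vertical rod, a heavy, poorly coordinated animal may fail to turn, slide or fall, arriving sooner than a healthy mouse that climbs down. Results vary between laboratories on whether impaired mice do finish faster. The rough surface should help, but nothing stated establishes that these mice can grip it throughout.

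The scoring would compound this risk, because keeping the shortest four trials retains slides and may discard the only controlled descent. The genotype difference could shrink or reverse, and a drug that restored grip could lengthen descent and appear harmful.

Adjusting for weight would not rescue the measure, since it cannot distinguish a slide from a climb. Moreover, weight gain is itself an effect of the transgene, so the adjusted difference describes mice of equal weight rather than the total slowing caused. Simply excluding failed trials would remove the most impaired performances, while assigning them a maximum time would make the seconds depend on an arbitrary penalty.

The definition therefore needs changing before it powers a trial. Film the planned cohort and classify every trial as a controlled turn and descent or as a failure. Define slowing as the genotype difference in each mouse's mean time across all its controlled descents, reported alongside the failure rate. Use those seconds for powering only if failures are rare in both genotypes and BACHD mice prove slower. Otherwise, shorter descent cannot be counted as benefit, and the trial should be powered on the established rotarod deficit.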